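Anyone growing yeast would expect more buffer simply to mean steadier pH. Near neutrality, however, even moderately strong citrate-phosphate makes the cells wait much longer before growing. Nobody knows why, but the delay belongs to the medium and could be blamed on the strain.

Similarly, detergent added to keep a protein soluble can lower its melting point, probably by coating oily regions exposed on unfolding. An ageing test at body temperature then begins with partly unfolded material. Both helpers are plentiful enough to alter what they were meant to preserve.

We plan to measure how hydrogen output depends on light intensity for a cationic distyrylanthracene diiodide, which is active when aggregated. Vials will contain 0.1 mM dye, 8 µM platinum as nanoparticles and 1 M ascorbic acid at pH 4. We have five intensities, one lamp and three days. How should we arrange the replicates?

Replication helps only once the medium allows the process to run. Match the parts:

| Case | Abundant helper | Side effect | False verdict |
|---|---|---|---|
| Yeast | Buffer | Long lag | Sluggish strain |
| Protein | Detergent | Unfolding | Poor shelf life |
| Dye | Ascorbate | Dissolution | No response to light |

The cases share a pattern rather than a mechanism. Ascorbate probably replaces this dye's counterion, and as planned, every replicate would give little or no hydrogen.

High ionic strength does not ensure assembly, so supply a charge-diffuse anion. Add 25 µL of 1 M sodium iodide per millilitre of final mixture, which leaves platinum working. Confirm particles and increased fluorescence in a pilot, alongside a vial given water instead. Then run all five intensities each day in shuffled order, treating days as replicates. Make each suspension quickly, at the same temperature and the same interval before illumination. Never anneal a batch, since the roughly tenfold loss of activity could swamp the effect of light.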